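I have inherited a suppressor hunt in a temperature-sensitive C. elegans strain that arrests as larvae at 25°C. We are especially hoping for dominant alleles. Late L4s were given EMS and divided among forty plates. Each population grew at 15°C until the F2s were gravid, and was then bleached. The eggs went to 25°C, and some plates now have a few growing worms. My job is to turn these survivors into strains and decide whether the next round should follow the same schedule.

Survivors like these arise when a mutation passes from a treated parent through the F1 and F2 into an F3 egg, which then meets the selection.

The word "dominant" made me check the parents' age. EMS lesions can take several divisions to become mutations, so treating L4s or adults can produce apparently mosaic F1s that show a trait without passing it on. If we were selecting F1s, I would treat at about L2, accepting the usually small sibling jackpots.

But our selection began with F3 eggs. Any induced allele in them has already been inherited through the F1 germline, whether it is dominant or recessive. The L4 treatment can stay.

I will single several survivors from each positive plate and retest their offspring at 25°C beside the starting strain, to exclude chance escapers. I will count one independent line per original population. Then I will cross each line to the unsuppressed strain and test the heterozygotes for dominance. The next round can use the same schedule.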